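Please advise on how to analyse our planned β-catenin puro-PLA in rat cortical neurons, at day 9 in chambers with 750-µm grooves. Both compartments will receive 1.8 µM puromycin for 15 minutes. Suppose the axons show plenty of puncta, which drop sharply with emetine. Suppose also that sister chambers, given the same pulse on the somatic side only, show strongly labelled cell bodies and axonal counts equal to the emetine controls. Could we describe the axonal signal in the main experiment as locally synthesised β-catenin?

Yes, on those readings you could.

Labelling both compartments is a problem when the somatic side might contribute to the axonal signal. That happens for Rtn-1C in this type of culture, where 15 minutes of somatic puromycin produces puncta beyond the grooves, by a route that remains unsettled. This is why distance and timing are insufficient evidence on their own.

Your sister chambers supply the missing evidence. Their bright cell bodies show that the pulse and the detection work. Their axons, sitting at background, show that treating the somatic side contributes no detectable β-catenin signal out there. That excludes crossover for your target under your conditions, whichever mechanism lies behind the Rtn-1C effect, so you have no need to redesign the labelling.

Carry out the work and the analysis as follows.

1. Pulse both compartments as planned, and fix immediately at 15 minutes.
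2. Process the main chambers, the emetine controls and the somatic-only sisters together, so that differences in staining do not distort the comparison.
3. Acquire images with identical settings, and count puncta per unit of axon length at comparable positions beyond the grooves.
4. Compare the main chambers with the emetine background across independent cultures. The excess is your translation-dependent signal.
5. Confirm target specificity in the usual way, with β-catenin siRNA applied only to axons for 24 hours, which should reduce the puncta.
6. Show both compartments of the somatic-only chambers next to the main result, so that readers can see the grounds for assigning an origin.

In the methods, state the target, neuron age, groove length, dose and pulse time, since those are the conditions your control covers. Keep the two-compartment protocol, and report the axonal signal above background as local synthesis of β-catenin.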